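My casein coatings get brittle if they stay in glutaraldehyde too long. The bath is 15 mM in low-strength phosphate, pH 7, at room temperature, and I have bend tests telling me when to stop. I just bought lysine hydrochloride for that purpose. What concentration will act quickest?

Most people would pour in a big excess, but that adds salt too, which can make 200 mM react more sluggishly than 20 mM. Treat 50 mM as a lightly supported first guess. Compare 20, 50, 100, 150 and 200 mM in clear bath solution at pH 7, plus 50 mM with 150 mM NaCl to reveal any salt effect. Track absorbance at 437 nm, an indirect indicator, for 30 minutes. Choose whichever leads at your deadline, since the high doses converge by the next day, and wash the coatings afterward.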